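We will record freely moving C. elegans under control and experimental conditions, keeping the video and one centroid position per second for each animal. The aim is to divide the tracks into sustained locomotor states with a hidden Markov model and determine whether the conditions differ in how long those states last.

Emissions will follow Student's t with three degrees of freedom, since working experience with these recordings predicts that Gaussians will yield states only seconds long. During fitting, states will share one covariance, and switching will be penalized by a fixed probability near 1/86,400 per frame. We expect bouts of a minute or two. A Gaussian fit with the same features and constraints will be run alongside, and switches will be reviewed on video. Switches that reflect real brief behaviors will prompt a revised penalty or more states. Where Gaussians alone fragment without such behaviors, durations will come from the t fit.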